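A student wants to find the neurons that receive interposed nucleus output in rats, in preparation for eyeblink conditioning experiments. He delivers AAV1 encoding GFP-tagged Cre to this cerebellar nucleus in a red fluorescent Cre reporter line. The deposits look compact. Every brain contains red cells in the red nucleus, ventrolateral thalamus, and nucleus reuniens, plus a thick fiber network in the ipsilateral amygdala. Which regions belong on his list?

**1. What should he do before listing anything?**

He should examine the entire ipsilateral parabrachial nucleus, including its external lateral part. It surrounds the superior cerebellar peduncle, along which virus probably escapes even from compact deposits. Infected parabrachial neurons then label their own targets, including reuniens and amygdala. Every rat shares this anatomy, so agreement between brains offers no protection.

**2. Would red parabrachial cells prove that virus escaped?**

No, because these neurons also receive cerebellar input, and a little transferred Cre turns them fully red. He should compare their nuclear GFP with the injection core and ventrolateral thalamus at one exposure. Faint, thalamus-like GFP suggests synaptic transfer, whereas core-like GFP suggests infection. This guide is rough and rests on limited mouse observations.

**3. What can he conclude?**

Red nucleus and ventrolateral thalamus are independently established targets and can stay. Reuniens and amygdala are unresolved, and such heavy amygdala labeling disqualifies these brains for mapping. He should repeat with smaller, more dorsal injections and test both regions by retrograde tracing.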